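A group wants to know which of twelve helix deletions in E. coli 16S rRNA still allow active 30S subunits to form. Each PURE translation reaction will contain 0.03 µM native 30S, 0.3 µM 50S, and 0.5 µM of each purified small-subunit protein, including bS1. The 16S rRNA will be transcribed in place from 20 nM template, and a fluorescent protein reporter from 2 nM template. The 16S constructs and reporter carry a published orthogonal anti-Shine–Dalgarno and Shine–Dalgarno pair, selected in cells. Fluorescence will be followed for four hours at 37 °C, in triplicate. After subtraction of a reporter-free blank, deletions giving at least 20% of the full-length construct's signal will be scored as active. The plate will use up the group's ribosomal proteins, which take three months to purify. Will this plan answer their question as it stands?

The scoring assumes that fluorescence above the blank comes from newly assembled subunits, yet every well also contains native 30S. At 0.03 µM they sound scarce, but they are already mature, have a tenfold excess of 50S, and can recycle for four hours. The new 16S must fold and collect its proteins without its usual modifications or assembly factors, so its active yield could easily be smaller. Triplicates will handle pipetting scatter, and the 50S supply looks adequate, but neither tells me which subunits made the reporter.

Will the orthogonal pair keep the native ones out? It was selected in cells, where thousands of ordinary messages occupy native ribosomes. Here the reporter is the only message available. Shine–Dalgarno pairing helps initiation without being essential, particularly when bS1 is present, so I expect otherwise idle native subunits to translate it to some degree, though labs' results differ and some find no detectable leak. A reporter-free blank removes none of that signal. If it amounts to a fifth of the full-length reading, a completely dead deletion passes.

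Adding 16S template can also lower fluorescence. At ten times the reporter template, it draws on the same polymerase and nucleotides, and inactive particles bearing the matching anti-Shine–Dalgarno may tie up reporter RNA. If assembly is inefficient, those losses could exceed the gain, leaving the full-length reaction dimmer than one with no 16S at all. Omitting the template therefore would not give a fair baseline either. I need a transcript that imposes the same burden but cannot translate.

I cannot calculate the background from these concentrations, but I think it is more likely than not to compromise a 20% cutoff. All twelve deletions could appear active, with no protein left to find out why for three months.

I would not run the plate as it stands. I would first spend a few small reactions comparing full-length 16S with an otherwise identical, decoding-dead mutant. Only if they separate clearly would I commit the remaining proteins, including that mutant as the zero for scoring.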